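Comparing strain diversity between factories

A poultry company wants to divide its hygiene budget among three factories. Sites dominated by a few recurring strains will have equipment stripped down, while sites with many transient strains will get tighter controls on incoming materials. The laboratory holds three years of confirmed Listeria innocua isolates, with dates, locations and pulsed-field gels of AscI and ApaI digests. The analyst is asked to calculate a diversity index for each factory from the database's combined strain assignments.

The index depends above all on which isolates are counted. Some L. innocua clones give good AscI patterns but no usable ApaI pattern, and an analysis requiring both removes every member. If such a clone dominates a factory, most isolates may vanish. The remainder look diverse and transient, and the money goes to the wrong remedy. Build the counts as follows.

1. Admit every confirmed isolate with an acceptable AscI pattern. Cluster on AscI alone with Dice similarity, UPGMA and 1.5% position tolerance, grouping indistinguishable patterns.
2. Repeat each failed ApaI digest once from a fresh plug, with a control known to cut with ApaI. The XbaI-digested size standard cannot serve this purpose. A failed control means the run needs fixing, while failure with both enzymes points to the plug.
3. If ApaI fails again although the control works and the same plug cuts with AscI, enter "ApaI non-typeable" and stop repeating.
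4. Define pulsotypes by AscI pattern plus ApaI pattern or non-typeable status. Keep "not tested" distinct, and confirm that the software retains entries without ApaI bands. Flag typeable and non-typeable isolates sharing an AscI pattern as possibly related.
5. Check representatives from different factories and dates by sequencing, since shared failure does not establish identity. Multilocus sequence typing offers support but may discriminate less than AscI. Genome sequencing resolves more.
6. Assess recurrence within each factory against a preset threshold, such as six months. Mark single-enzyme calls and consider reintroduction.

The repeat limit is a practical suggestion, and evidence on how often clones fail is narrow, so measure the local rate. Tabulate failures by AscI type and by run: those following a type suggest a strain property, and those following a run suggest a technical fault. Explain every type that is persistent by AscI alone but absent from the final list. Then calculate diversity from the full counts.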